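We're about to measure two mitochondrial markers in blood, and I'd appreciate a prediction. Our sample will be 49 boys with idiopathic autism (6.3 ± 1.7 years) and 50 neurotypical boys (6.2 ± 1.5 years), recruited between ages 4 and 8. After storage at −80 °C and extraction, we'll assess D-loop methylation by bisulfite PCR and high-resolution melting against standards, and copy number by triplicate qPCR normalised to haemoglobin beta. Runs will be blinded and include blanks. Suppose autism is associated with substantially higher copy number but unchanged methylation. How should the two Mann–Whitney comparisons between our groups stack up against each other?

Let's draw two pairs of distributions, one shifted and one overlapping, and ask what could disturb them.

We might worry about age, since both markers could change through childhood. But our means differ by only 0.1 year, with similar spreads and the same recruitment window. A marker would need an implausibly steep age trend for five weeks to create or cancel a substantial difference. Age may add scatter, but hardly any bias.

Could extra copies themselves change our methylation reading? Melting reports the methylated proportion against standards, so more template should mainly bring amplification forward. Methylated nuclear copies of mitochondrial sequence could be diluted differently if our primers recognised them, but with roughly a hundred or more mitochondrial genomes per cell, any shift should be small.

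So we expect a clearly significant Mann–Whitney result for copy number, with the autistic boys ranking higher, and a nonsignificant one for methylation. As a rough guide, a shift of 0.8 standard deviations gives us over 95% power. For methylation, U should fall near its null value of 1,225, with the usual 5% chance of a false positive. Copy number can rise without D-loop methylation changing, so the two results would be compatible.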